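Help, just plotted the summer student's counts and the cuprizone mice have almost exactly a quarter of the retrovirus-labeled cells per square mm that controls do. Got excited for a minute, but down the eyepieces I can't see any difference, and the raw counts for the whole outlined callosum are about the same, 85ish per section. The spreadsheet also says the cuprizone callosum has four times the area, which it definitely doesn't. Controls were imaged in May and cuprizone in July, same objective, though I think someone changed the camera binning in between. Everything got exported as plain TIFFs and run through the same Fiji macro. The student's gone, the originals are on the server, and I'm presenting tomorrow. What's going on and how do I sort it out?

This is almost certainly a calibration error from the binning change. If May was binned 2×2 and July 1×1, the July images have twice as many pixels in each direction across the same tissue. Plain TIFFs often lose their calibration, so a macro applying one scale to everything would report four times the area and a quarter of the density, just as you see.

To confirm it, open one original from each month through Bio-Formats and compare binning, image dimensions and pixel size in the metadata. I'd expect May's microns per pixel to be double July's. Then look in the macro for a Set Scale line or a hard-coded conversion, and see which month it matches. Don't assume the controls are the correct ones, as their areas could be four times too small. If the metadata are missing, pixel size is camera pixel pitch times binning divided by total magnification, including any adapter, or you can image a stage micrometer at both settings.

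For tomorrow, fix a copy of the spreadsheet. Multiply each area by the square of the true pixel size over the assumed one, then recalculate density. That means dividing the cuprizone areas by four if the macro used May's scale, or multiplying the control areas by four if it used July's. Outline two or three calibrated originals per group to check the result. If the macro also did the counting, hand count those sections, since its size cutoffs will have treated the batches differently.

Plot one point per mouse and say there's no apparent difference in labeled cell density. If you can't settle the scale tonight, show cells per callosal section, which doesn't depend on the area and agrees with what you saw. Call it preliminary, since the groups were imaged separately.

Afterwards, rerun everything from the originals with July binned down to match May, the fixed scale removed and Global unticked in Set Scale.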